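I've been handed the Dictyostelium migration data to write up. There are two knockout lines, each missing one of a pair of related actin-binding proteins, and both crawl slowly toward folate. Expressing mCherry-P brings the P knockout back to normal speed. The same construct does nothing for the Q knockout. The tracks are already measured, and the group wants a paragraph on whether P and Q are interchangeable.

Data like these arise either because P cannot do Q's job or because mCherry leaves P enough function for its own job only. Full self-rescue fits both explanations. I need to put untagged P into both knockouts, alongside the fusion, untagged Q and empty vector, then check levels by immunoblot and compare speeds with wild type. If untagged P restores the Q knockout, it can substitute at that dose. I'll claim a Q-specific role only if well-expressed, self-rescuing untagged P fails where Q succeeds. For now, my paragraph leaves the question open.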